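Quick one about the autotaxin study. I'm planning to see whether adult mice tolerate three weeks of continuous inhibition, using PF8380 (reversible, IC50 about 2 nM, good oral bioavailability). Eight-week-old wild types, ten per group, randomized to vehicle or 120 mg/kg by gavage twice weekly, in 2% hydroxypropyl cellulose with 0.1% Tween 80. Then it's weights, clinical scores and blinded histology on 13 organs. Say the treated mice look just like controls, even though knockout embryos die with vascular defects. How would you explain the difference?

Let's begin with what our readouts respond to. Weights, clinical scores and histology register accumulated harm, and none tells us whether autotaxin was inhibited. Adults that don't need the enzyme would look normal, but so would adults whose enzyme was working most of the week.

So let's draw the dosing timeline. Twice weekly leaves gaps of 72 and 96 hours. PF8380 is reversible, so inhibition lasts only while enough drug is present, and its half-life in rodents is short, on the order of an hour to a few hours. Could the large dose bridge the gap? As a rough estimate, let's start a thousandfold above the effective plasma concentration and allow a three-hour half-life. We lose that margin in ten half-lives, or 30 hours. We would need a half-life of roughly ten hours to cover the longer gap. Slow absorption from the suspension may buy some time, but hardly days, and the 2 nM figure flatters us because protein binding makes the drug much less potent in blood. Plasma LPA turns over in minutes, so it returns promptly as the drug clears.

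The attractive explanation is that embryos need autotaxin to build vessels, while adults need little to maintain them. That may well be true, but we would see the same healthy mice if it were false and they simply recovered between doses.

We therefore can't attribute the difference to developmental stage. We have shown tolerance of six pulses of inhibition, with normal LPA probably present for much of the study. To test continuous inhibition, we should pilot twice-daily gavage or dosing in chow, and measure drug and plasma LPA at trough, collecting blood cold with an inhibitor so that LPA doesn't form in the tube. If LPA stays strongly suppressed and the mice remain healthy, the developmental explanation becomes persuasive.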